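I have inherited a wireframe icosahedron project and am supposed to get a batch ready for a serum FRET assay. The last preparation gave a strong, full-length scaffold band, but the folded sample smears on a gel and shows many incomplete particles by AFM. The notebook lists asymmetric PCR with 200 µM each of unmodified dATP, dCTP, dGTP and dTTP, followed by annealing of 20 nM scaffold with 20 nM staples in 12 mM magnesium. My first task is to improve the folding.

My instinct is to add more staples, but I should check whether the scaffold itself could be at fault. Good PCR yield with bad folding is what happens when a scaffold for serum work is made with too much α-thio-dNTP. Folding suffers by about 35%, well before amplification fails. In that situation extra staples would be unlikely to help, and I would remake the scaffold at 15–20%.

This one was made entirely from unmodified nucleotides, however, so over-substitution cannot be the cause. The ordinary explanation is the one to pursue. With staples and scaffold at one to one, any pipetting error or weak staple stock leaves some sites empty.

I will keep the scaffold and refold it at 20 nM with 200 nM of each staple, in TAE with 12 mM MgCl₂. Then I will run it beside the old batch and look at both by AFM. If incomplete particles persist, I will check the staple pool for omissions and try a slower cooling ramp. Once it folds cleanly, the serum assay can go ahead.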